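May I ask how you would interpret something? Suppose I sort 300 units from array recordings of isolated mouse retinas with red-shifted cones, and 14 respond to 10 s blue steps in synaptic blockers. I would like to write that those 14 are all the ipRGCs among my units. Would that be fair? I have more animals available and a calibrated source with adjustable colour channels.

No, because that screen can miss about two thirds of putative ipRGCs. In your next retinas, before adding blockers, interleave bright, cone-matched melanopsin-high and melanopsin-low steps. Look for greater sustained firing to the high spectrum without an equivalent onset increase. This can reveal an almost separate population, though sparse evidence suggests a third of either test's positives could be false.

Findings vary between labs, so check that your extra units exceed shuffled-label chance and aren't mostly recovered by 60 s blockade steps. If both checks hold, count units passing either test.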